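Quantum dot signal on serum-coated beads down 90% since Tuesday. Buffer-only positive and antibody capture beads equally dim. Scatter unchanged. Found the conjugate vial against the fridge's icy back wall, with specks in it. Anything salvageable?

Probably not much from that vial. It has most likely frozen, which aggregates quantum dots irreversibly, and the dim capture beads point to the conjugate too. Order a replacement now.

- Spin it at about 5,000 g for five minutes and test the supernatant on capture beads at Tuesday's settings. A glowing pellet under UV with dark liquid means little remains. Don't sonicate it.
- If useful signal survives, retitrate it for pilot work only.
- If fresh conjugate is also dim, check the violet laser and detector with calibration beads, since normal scatter doesn't test them.

Your unstained coated beads should be fine, and the same antibody with a conventional fluorophore could tide you over. Repeat runs made since Tuesday, and store the replacement at 2 to 8 °C, away from the wall.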